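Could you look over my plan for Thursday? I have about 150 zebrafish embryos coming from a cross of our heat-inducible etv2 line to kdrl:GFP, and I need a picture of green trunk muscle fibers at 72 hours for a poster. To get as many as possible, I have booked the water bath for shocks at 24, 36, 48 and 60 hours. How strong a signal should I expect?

Green fibers arise when a burst of Etv2, which normally acts only briefly, reaches fast muscle at about 22 to 30 hours. Later bursts recruit no new fibers and can erase the response, so expect essentially none from your schedule, along with dim native vessels and cardiac edema.

Give most embryos one 30-minute shock at 38.5°C at 24 hours, which should leave robust ectopic GFP at 72. The evidence is qualitative, so check by giving small groups two and four shocks, alongside equally heated siblings lacking inducible etv2.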